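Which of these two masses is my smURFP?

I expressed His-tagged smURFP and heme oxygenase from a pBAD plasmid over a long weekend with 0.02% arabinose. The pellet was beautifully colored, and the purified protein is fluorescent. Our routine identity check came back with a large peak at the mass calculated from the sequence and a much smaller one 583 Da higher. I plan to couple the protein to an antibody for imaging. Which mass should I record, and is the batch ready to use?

Record both. The lighter species is the bare chain (apo), and the heavier one has biliverdin attached (holo). Most of your protein therefore cannot fluoresce, although the loaded minority is enough to make the tube look good.

That is what I would expect from your induction. At 0.02% arabinose, plan on only about one chain in five being loaded, probably because the oxygenase cannot keep pace with translation. The often quoted one biliverdin per dimer is neither a guarantee nor a ceiling. Here is what I would do before coupling.

First, quantify this batch using denaturing LC-MS of the intact protein. Combine spectra across the elution of both species, deconvolute, and take f = holo/(apo + holo). This treats their ionization as similar. Chromophores per dimer average 2f, so a value of f over one half requires doubly loaded dimers.

Second, and most importantly, regrow with 0.002% arabinose for 72 hours at 37 °C, alongside your usual condition. Expect holo to become the main peak by a wide margin. Compare f as well as milligrams recovered.

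Third, top up the weakly induced material. Mix 40 µM protein with 400 µM biliverdin in PBS plus 10% fetal bovine serum and shake at 37 °C for 24 hours. This should fill nearly every site. Whether it would do so for your present batch is not established, and it may not help variants that cannot attach the pigment, such as monomeric smURFP.

Fourth, clean it up on nickel resin to get rid of serum and unbound biliverdin, and repeat the MS. Look for a smaller apo peak and more chromophore absorbance relative to total protein. A fluorescent band on a zinc gel will not give you the fraction.

These expectations have little replication behind them, so measure every preparation you intend to couple.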